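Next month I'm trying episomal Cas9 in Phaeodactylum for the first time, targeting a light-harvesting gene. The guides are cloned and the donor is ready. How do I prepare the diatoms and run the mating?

I'd use plate-grown recipients and the standard surface mating. First confirm that your donor carries both the episome and a helper such as pTA-Mob, and that your selection plates kill wild-type cells.

Four days ahead, spread 250 µL of healthy diatoms at 10⁸ cells/mL on ½×L1, 5% LB, 1% agar, and grow them in the light at 18 to 20°C. Including LB at this stage gives more diatoms and more exconjugants per cell. A few resident bacteria are fine, but clean up a heavily contaminated stock first. Allow two plates per mating initially. On the day, scrape them into L1, count and adjust to 5 × 10⁸ cells/mL. Meanwhile, grow 50 mL of donor at 37°C, with antibiotics for both plasmids, to an OD600 of 0.8 to 1.0. Spin for ten minutes at 3,000 × g, drain thoroughly and gently resuspend in 500 µL SOC.

Mix 200 µL of each and spread on antibiotic-free ½×L1, 5% LB, 1% agar. Dry these plates well beforehand, since a wet surface reduces transfer. Incubate for 90 minutes at 30°C in the dark, then for two days under normal growth conditions. Scrape into 1 mL L1 and spread 200 µL portions on ½×L1 selection plates, typically with 50 to 100 µg/mL zeocin or 100 to 200 µg/mL nourseothricin, depending on your marker. Expect colonies in 10 to 14 days. Include a no-donor control and a no-guide Cas9 episome, which also provides your phenotyping reference. If nothing grows, check the helper and plate dryness first.

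Restreak about 24 colonies per guide, then amplify and sequence the target. Primary colonies are often mosaic, so subclone the best and confirm that both alleles are disrupted. Including a heterozygous SNP in the amplicon helps expose a large deletion masquerading as a homozygous edit. Keep the light modest, around 30 to 50 µmol photons/m²/s, and pick small or oddly coloured colonies too, as these may be your knockouts.

Finally, passage confirmed mutants without antibiotic for a few weeks and identify sensitive, Cas9-negative subclones. Losing the episome frees the marker for complementation.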